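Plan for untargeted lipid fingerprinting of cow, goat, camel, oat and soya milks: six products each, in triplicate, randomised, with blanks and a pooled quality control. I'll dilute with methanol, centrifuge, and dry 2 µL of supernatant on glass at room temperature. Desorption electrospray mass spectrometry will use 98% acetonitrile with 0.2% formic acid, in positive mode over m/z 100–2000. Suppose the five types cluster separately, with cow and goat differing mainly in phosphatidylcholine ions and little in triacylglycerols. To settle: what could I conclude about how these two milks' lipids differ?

I start with where the fat sits. Roughly 98% of milk lipid is triacylglycerol, packed in globules whose membranes carry much of the phospholipid. Methanol disrupts those membranes and dissolves phosphatidylcholine well, but it is a poor solvent for triacylglycerols, especially with the milk's water present. When I centrifuge, most of the fat will leave with the precipitated protein or separate as its own phase. My 2 µL will hold polar lipids and a small, solubility-limited share of triacylglycerols, biased towards shorter and more unsaturated species. That loss is easily large enough to hide a real difference, and a pooled control prepared the same way would not reveal it.

At the spray, phosphatidylcholine ionises readily, while triacylglycerols depend largely on sodium or ammonium adducts, which formic acid does not supply. This probably adds to the bias, though extraction is the larger problem. I also have reason to expect a difference, since goat fat is richer in caprylic and capric acids than cow fat.

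I could conclude that these products' methanol-soluble fingerprints differ, mainly in ions assigned to phosphatidylcholines, pending fragmentation. I could not conclude that their triacylglycerols are similar, or that phosphatidylcholines are the main lipid difference, because I would have discarded most of the fat. To compare it, I would use a chloroform–methanol or methyl tert-butyl ether extraction, with a triacylglycerol standard added beforehand and an ammonium salt for ionisation. I would then expect goat milk to show more medium-chain triacylglycerols.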